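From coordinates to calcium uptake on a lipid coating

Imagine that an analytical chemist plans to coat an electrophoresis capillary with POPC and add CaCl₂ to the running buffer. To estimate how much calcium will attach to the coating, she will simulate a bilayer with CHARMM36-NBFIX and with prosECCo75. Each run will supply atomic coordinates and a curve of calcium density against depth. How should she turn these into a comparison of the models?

A density profile records only an ion's depth, whereas direct binding is defined by its distance from lipid oxygens. Similar profiles therefore need not mean similar binding, and on POPC, NBFIX binds far fewer ions than prosECCo75 with little change in the curve.

Return to the coordinates. Let d be each calcium ion's distance to its nearest phosphate or carbonyl oxygen. The first coordination shell ends at 0.325 nm, so let n count ions with d ≤ 0.325 nm. For L lipids, coverage is mean(n)/L. Compare the models by plotting this coverage against bulk concentration, taken far from the bilayer.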